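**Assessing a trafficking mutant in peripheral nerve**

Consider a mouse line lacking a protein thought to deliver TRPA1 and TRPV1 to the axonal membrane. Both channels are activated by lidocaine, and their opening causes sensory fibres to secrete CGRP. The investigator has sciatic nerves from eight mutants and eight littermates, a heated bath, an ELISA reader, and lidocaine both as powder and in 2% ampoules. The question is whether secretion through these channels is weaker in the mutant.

The outcome depends chiefly on the lidocaine concentration, which should be 10 mM. Secretion at this level requires the channels: the absence of either removes more than 90%, and the absence of both eliminates it.

Raising the concentration to 30 mM might seem a way to enlarge the signal. In practice, wild-type output declines and a second mechanism appears that needs neither channel nor external calcium. About half of the release that survives calcium removal relies on intracellular stores. Normal and channel-deficient nerves consequently become indistinguishable. The ampoules, at about 74 mM, should never be applied neat for this purpose.

**Method.** Prepare synthetic interstitial fluid (SIF) with 1.5 mM calcium and gas it with carbogen. For 50 mL of stimulus, dissolve 144.5 mg of lidocaine hydrochloride monohydrate, or 135.5 mg of the anhydrous salt, in SIF and verify pH 7.4. Rinse the nerves in SIF for 30 minutes at 32°C. Keeping that temperature, pass each through four tubes for five minutes apiece, with lidocaine in the third and plain SIF in the others. Responses can desensitise, so no nerve is reused. Determine CGRP by ELISA, calculate tube three minus tube two, and apply a Mann–Whitney test to the genotypes.

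**Controls.** Limited tissue should all be tested at 10 mM. With a surplus, confirm that double-knockout nerves are silent, or repeat the stimulus without calcium. Secretion that continues in calcium-free SIF points to something other than influx.

**Reading the result.** A moderate reduction suggests partial impairment. An almost absent response cannot distinguish failure of one channel from failure of both, because their contributions do not add.

**Scope.** Only two concentrations, applied for five minutes, underpin this advice. The best concentration and the changeover point are unknown, and the channels may retain some role at 30 mM. Any alternative stimulus should be validated with the controls above.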